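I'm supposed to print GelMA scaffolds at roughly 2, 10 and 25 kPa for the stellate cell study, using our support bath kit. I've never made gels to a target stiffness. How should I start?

Calibrate on printed discs. If your kit uses gelatin particles, prints can be over ten times softer than cast gels, probably because trapped particles melt out and leave pores. The loss varies with ink and bath, so measure yours early. First confirm whether the targets are Young's or shear modulus, since Young's is about three times larger.

1. Print solid discs of 5, 7.5, 10 and 15% GelMA with 0.25% LAP, three each, plus cast controls. Put matching LAP in the bath so it doesn't leach from the ink. Cure at 405 nm, around 20 mW/cm² for 60 seconds, at a fixed temperature.
2. Soak overnight in medium at 37 °C, measure in compression and interpolate from the printed values.
3. Adjust the concentration, then confirm stiffness and viability with cells over three print batches.

If 10 or 25 kPa proves out of reach, as both may, cast all three groups instead. You can also try more highly methacrylated GelMA or add 1% methacrylated hyaluronic acid, remembering that stellate cells may respond to it.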